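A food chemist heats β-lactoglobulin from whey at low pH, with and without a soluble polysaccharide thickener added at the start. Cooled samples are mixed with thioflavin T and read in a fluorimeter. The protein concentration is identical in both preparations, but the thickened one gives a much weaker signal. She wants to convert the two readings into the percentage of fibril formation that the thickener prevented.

Look at both preparations by negative-stain electron microscopy before calculating any percentage. The need follows from how the signal arises.

The dye brightens when it binds fibrils. Blank-corrected fluorescence is therefore roughly F = k × a × M, where M is fibril mass, a is the accessible fraction of binding sites, and k collects brightness and instrument factors. If k is unchanged, dividing by the control gives F/F₀ = (a/a₀) × (M/M₀).

Thus 1 − F/F₀ measures inhibition only if access is also unchanged. An additive that covers fibrils could lower a while M stays high, and replicates merely remeasure the same product. Amphipol can hide Aβ42 fibrils from the dye, although coating is an unproven explanation and this thickener may truly inhibit.

To assess M separately, sample both preparations at the same time, once the control contains fibrils. Begin with about 15 μM protein, adsorb for one minute on glow-discharged carbon grids, and stain with 0.75% uranyl formate. Survey several fields for fibrils and attached material. Image the thickener alone so that its strands or particles are not mistaken for protein.

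If fibrils are plentiful, the dye is under-reporting. If they are absent, suppression is supported, and size exclusion chromatography with NMR or limited proteolysis can identify what remains. Record the mixing order too, since a polymer that permits growth from monomer may still stabilize preformed oligomers.

Images are qualitative, so a number requires a mass balance. Total protein equals sedimented plus soluble protein, which gives sedimented fraction = 1 − (supernatant concentration / total concentration). Spin long enough to allow for the thickener's viscosity.

Finally, probe a by adding thickener to finished fibrils. An immediate drop beyond dilution suggests interference, but a steady signal leaves coating during growth possible. Without independent agreement, she can report only lower fluorescence.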